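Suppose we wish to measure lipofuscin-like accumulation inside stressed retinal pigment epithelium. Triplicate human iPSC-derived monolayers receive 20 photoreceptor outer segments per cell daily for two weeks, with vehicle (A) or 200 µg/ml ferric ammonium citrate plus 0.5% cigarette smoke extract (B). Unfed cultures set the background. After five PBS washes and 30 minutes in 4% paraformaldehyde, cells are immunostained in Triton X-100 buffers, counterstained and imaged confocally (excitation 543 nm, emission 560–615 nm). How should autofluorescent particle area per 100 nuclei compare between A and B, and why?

I start with what happens to the ingested outer segments. They are rich in polyunsaturated lipids and retinoids, and healthy cells digest most of each meal. Iron promotes lipid peroxidation, while smoke extract adds oxidants and reactive aldehydes. Together they should cross-link the cargo and impair lysosomal enzymes, leaving more fluorescent residue each day.

Could stress reduce phagocytosis enough to reverse that? Uptake may fall, but controls retain so little of each meal that even a modest digestive failure should outweigh a partial drop over fourteen feeds.

I also wonder whether Triton would wash away the signal. It can extract free lipids and some bisretinoids, but it would have to remove B's excess selectively to erase the difference. Oxidised, cross-linked protein and lipid deposits are the material most likely to survive fixation and detergent, so I expect some dimming with the order preserved.

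I therefore expect B to show more autofluorescent particle area per 100 nuclei than A, with both above the unfed background, because oxidative damage and poorer lysosomal degradation leave more lipofuscin-like material behind. The size of the increase cannot be predicted from these details.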